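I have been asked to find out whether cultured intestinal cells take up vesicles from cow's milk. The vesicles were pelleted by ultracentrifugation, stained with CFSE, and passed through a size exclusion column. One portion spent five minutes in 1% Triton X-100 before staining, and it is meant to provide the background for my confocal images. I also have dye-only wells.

I cannot count on that portion being dark, even if dye alone is. Surviving vesicles and protein aggregates can both bind CFSE, elute early, and make puncta, leaving nearly the untreated signal. Evidence for this is limited, so I will compare both eluates by particle count, fluorescence, and electron microscopy. Remaining bilayers would indicate incomplete lysis, while fluorescent particles without them would suggest aggregates. I will subtract dye-only background from both arms. If the treated signal stays high, vesicle uptake remains unresolved, and I will report cell-associated CFSE-labeled material.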